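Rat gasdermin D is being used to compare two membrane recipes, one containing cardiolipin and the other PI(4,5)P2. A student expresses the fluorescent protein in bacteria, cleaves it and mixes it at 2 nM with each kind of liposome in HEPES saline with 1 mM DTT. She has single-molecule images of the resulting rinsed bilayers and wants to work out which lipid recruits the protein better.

A spot exists only if protein stays attached through rinsing. Observed density is therefore D = B × r / d, where B is the density the lipid supports without reductant, r is the fraction remaining with reductant, and d is the dilution after incubation.

She wants the ratio of the two B values. Her images supply it only if r is equal on both membranes, which is unknown. For nanomolar mouse protein, 1 mM DTT, TCEP or 2-mercaptoethanol pushes r well below one, so even a good lipid can look poor.

It follows that she needs reductant-free incubations, with both protein and caspase stocks exchanged as necessary. She should multiply spots per area by d and compare lipids before examining brightness. Reports conflict, and rat protein may differ, so she should measure r for each lipid by dividing corrected density with DTT by that without.

Nor can she assume free cysteines, since bacterially made gasdermin can be S-acylated. She should block with N-ethylmaleimide, treat with or without hydroxylamine, capture thiols and immunoblot. Hydroxylamine-dependent capture indicates acylation.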